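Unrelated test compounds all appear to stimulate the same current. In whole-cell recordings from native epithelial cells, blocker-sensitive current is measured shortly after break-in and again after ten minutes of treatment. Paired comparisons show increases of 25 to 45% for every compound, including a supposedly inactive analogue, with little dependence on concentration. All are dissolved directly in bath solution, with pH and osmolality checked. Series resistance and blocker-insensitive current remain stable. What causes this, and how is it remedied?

My best bet is spontaneous current run-up after break-in. Pipette dialysis changes ATP, calcium and endogenous regulators, and because treatment always comes second, every compound looks active.

Run bath solution alone for the same ten minutes, with identical solution switching. A similar rise confirms an artefact. If it follows the switch rather than time since break-in, suspect flow stimulation, especially with ENaC, and perfuse continuously at matched rates.

For run-up, monitor every 10 to 15 seconds and, if the blocker reverses quickly, cycle it throughout. A baseline steady for two to three minutes helps, but drift may persist, so treat and read at fixed times, then wash out. Choose the reading time from pilot recordings, since waiting adds run-up and can miss a transient response. Divide each cell's blocker-sensitive current by its last pretreatment value, then subtract the mean ratio of interleaved, time-matched controls. Retest every compound this way.

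Check pipette osmolality too, lowering it if cells swell. If drift remains large, use amphotericin perforated patch or compare preincubated cells at a fixed time after break-in.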